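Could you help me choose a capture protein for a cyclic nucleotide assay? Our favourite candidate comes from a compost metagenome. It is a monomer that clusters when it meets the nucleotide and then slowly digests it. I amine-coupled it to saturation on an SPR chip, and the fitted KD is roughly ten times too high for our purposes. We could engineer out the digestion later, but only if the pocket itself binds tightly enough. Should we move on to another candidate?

Lower the surface density until the fitted KD stops dropping, and judge the candidate on that plateau. Packed monomers can assemble and digest the nucleotide, and departing products mimic fast dissociation, which could account for your whole tenfold shortfall. Couple six twofold dilutions starting at 1 µM. Over each, run the nucleotide and a non-cleavable analogue whose stability you have verified by HPLC. The analogue's KD should stay constant and agree with the plateau. If you lose the signal while the native KD is still falling, treat your last value as an upper bound.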